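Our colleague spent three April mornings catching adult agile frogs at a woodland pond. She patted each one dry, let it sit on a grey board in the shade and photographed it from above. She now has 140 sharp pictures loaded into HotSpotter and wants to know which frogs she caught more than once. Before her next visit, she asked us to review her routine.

Photograph each frog briefly submerged in shallow, clean water, while an assistant holds its ankles and gently draws the hind legs back, untwisted and short of straight. Even on a dry, shaded frog, skin bumps and muscles cast small shadows that HotSpotter can mistake for markings. Water largely removes these, along with the gloss. Her sitting frogs also have much of their leg pattern folded out of sight, and swimming frogs would change posture between pictures. Holding the ankles shows the same markings at every capture.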